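Bafilomycin is meant to reveal how fast cells recycle their contents, by stopping breakdown so that material piles up. Yet it also switches on one of the pathway's starting signals, probably by generating oxidants, so treated samples misrepresent normal signalling.

RNA beacons are meant to make single transcripts visible. Loaded generously, they can enlarge the pool being counted, probably by prolonging its life, and a second counting method merely confirms the inflated number. Both reagents take part in the biology, which only reagent-free cells can expose.

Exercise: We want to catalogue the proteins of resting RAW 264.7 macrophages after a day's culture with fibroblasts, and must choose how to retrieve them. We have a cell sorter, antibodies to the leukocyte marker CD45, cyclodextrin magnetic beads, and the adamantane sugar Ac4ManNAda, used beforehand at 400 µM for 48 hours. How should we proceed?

Solution: The magnetic route exposes live cells to a reagent, as in both examples, and here the vulnerable quantity is the protein profile. Proteins induced by the label would be catalogued as normal, or attributed to the fibroblasts.

This labelling is indeed activating, probably through adamantane. Without cyclodextrin, it elevates CD11b and brings CD86 and F-actin close to lipopolysaccharide-induced levels. Raised CD86 outlasts washout by at least 48 hours, longer than our co-culture.

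Culture the macrophages unlabelled, then stain and sort them cold. If beads prove necessary, first profile cells given vehicle, full reagent, tag alone (amantadine, up to 800 µM) and sugar alone (ManNAc, fivefold higher), and do not report any level that labelling shifts as a resting value.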